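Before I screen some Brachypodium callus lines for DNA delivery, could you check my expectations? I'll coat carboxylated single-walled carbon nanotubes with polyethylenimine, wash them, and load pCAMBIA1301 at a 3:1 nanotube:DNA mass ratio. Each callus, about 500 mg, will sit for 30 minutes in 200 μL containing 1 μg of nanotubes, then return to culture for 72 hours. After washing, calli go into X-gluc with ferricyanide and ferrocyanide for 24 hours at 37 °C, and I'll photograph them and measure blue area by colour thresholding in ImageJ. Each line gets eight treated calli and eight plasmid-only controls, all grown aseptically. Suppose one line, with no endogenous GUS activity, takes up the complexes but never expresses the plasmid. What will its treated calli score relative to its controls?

X-gluc turns blue when β-glucuronidase cleaves it and the released indoxyl dimerises into an insoluble indigo. Ferricyanide and ferrocyanide assist that second step but cannot replace the enzyme. The gusA gene in pCAMBIA1301 also contains an intron, so colour depends on plant expression and splicing. Uptake alone produces none.

The nanotubes are black, and only the treated calli receive them, so it is fair to ask whether they could register as stain. However, 1 μg on 500 mg of tissue is just two parts per million by mass, even if all of it stays through culture and washing. At most you might see a faint grey cast or an occasional dark speck, which a threshold for blue hue will reject. Neither carbon nor polyethylenimine should cleave X-gluc under these conditions, and any stress browning is also the wrong colour.

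That line's treated calli should score the same as its plasmid-only controls, with essentially zero blue area in both. Your screen will correctly read it as not expressing.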